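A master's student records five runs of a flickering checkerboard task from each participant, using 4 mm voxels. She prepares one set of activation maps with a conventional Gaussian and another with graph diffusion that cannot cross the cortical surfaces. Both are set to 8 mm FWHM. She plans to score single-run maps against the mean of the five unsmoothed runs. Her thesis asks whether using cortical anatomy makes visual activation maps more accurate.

**1. How does each value in her smoothed images arise?**

It is a weighted average of nearby voxels, each containing signal and noise. With weights w summing to one, independent noise variance is multiplied by Σw², so the effective number averaged is N = 1/Σw². Her Gaussian draws on three dimensions, giving an N near 27. Her cortex is roughly one voxel thick, and an ideal sheet gives an N near nine. The graph therefore leaves about 1.7 times the noise standard deviation at the same FWHM. Any score that penalizes smoothing may favor it simply for being weaker.

**2. What must she do to make the comparison informative?**

Above all, she needs an unsmoothed condition and a Gaussian that removes as much noise as the graph does. She should run both methods at several widths, such as 3, 6, 9 and 12 mm. For each, she sends many realizations of unit-variance white noise through the participant's own grid and graph, with any resampling, and takes N = 1/output variance at every gray matter voxel. She then adds narrower Gaussians whose median N matches the graph's. Because scanner data contain spatially correlated noise, she checks the match using real residual variance. She must also leave the tested run out of its reference, as shared noise probably favors light smoothing.

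**3. Which outcomes would justify which conclusions?**

She should plot Dice, correlation and absolute error against N. One common curve means that the quantity of averaging can account for the difference. Better graph scores at matched N support an anatomical benefit, which is probably likelier with finer voxels, although evidence on its size is thin. If unsmoothed maps remain unbeaten, the better smoother only did less damage in this dataset. Between-run reliability and the fraction of activation in gray matter need their own reports, since neither establishes accuracy.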